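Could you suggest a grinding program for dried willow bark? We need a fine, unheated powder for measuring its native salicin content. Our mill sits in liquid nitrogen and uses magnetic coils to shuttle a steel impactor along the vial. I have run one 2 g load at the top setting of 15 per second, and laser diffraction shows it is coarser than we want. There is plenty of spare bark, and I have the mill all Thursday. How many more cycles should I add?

Spend Thursday morning on rate before you add any cycles. These mills can grind finest at a middle setting, and top speed may leave particles about twice as large, even with extra time. The field may reverse before the impactor finishes its stroke, although that explanation is untested.

1. Mill fresh 2 g loads at 8, 10, 12 and 15 per second. Precool each for 5 minutes, then run four 3-minute cycles with 1 minute of cooling between them.
2. Rank the powders by D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. Check D90, the 90th-percentile diameter, for surviving coarse fibers.
3. At the rate giving the finest powder, try four cycles of 1, 2, 3, 4 and 5 minutes. Keep the shortest program beyond which size stops falling.
4. Confirm that rate and its neighbors with separately milled loads.

These starting settings rest on limited experience with root, so let your bark decide. Repeat the comparison if you change the vial or load.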